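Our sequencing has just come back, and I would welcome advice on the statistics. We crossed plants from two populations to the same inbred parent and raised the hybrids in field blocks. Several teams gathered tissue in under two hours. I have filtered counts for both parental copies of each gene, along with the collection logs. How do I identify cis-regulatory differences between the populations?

Start with the logs, and plot population against each team's collection order. That plot decides what you can claim. Although both copies occupy the same cells, they may respond differently to changing light, heat or circadian time. Even in a session as short as yours, genes whose ratios follow order can outnumber those that differ by population.

If the populations occupy separate stretches, label the result confounded and collect again, switching between populations as you go. Consecutive collection could create hundreds of false differences in either direction, and finding no trend within groups would not clear it.

If they are intermixed, use this precision-weighted model for every gene:

log2(population allele count/inbred allele count) = population + block + team + cubic order within team.

Use a simpler curve for small samples. Present the number of order-associated genes beside the number of population-associated genes, and show how adjustment changes the population estimates. Order may also reflect field position, so avoid assigning it a mechanism. The remaining differences support cis-regulatory divergence for this tissue in these conditions.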